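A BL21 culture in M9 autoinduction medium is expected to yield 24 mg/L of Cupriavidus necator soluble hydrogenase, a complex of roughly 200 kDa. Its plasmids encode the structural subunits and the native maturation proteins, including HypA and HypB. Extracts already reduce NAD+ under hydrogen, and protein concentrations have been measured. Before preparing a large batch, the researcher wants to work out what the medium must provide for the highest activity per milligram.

Each active complex contains one nickel atom. Bound nickel in µM therefore equals yield in mg/L divided by mass in kDa, here 24/200 = 0.12 µM.

That metal must first enter the cell. Because BL21 imports it poorly, 0.12 µM is only a floor. A 1 µM supplement provides about eightfold excess and ordinarily suffices in this system, even without a permease.

Next, HypA and HypB must insert it. Extra nickel partly offsets their absence, but does not mimic the two- to threefold gain from a permease. Activity thus need not follow supply, and 25–100 µM leaves it unchanged or lower.

The arithmetic cannot locate the optimum, however. The regulatory hydrogenase also needs one nickel per active site, yet under IPTG induction it can improve up to 100 µM with a permease present, for unknown reasons.

Since laboratories obtain conflicting optima, the last step must be experimental. Measure growth and U/mg in triplicate at 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, and select the least nickel that achieves maximal activity.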